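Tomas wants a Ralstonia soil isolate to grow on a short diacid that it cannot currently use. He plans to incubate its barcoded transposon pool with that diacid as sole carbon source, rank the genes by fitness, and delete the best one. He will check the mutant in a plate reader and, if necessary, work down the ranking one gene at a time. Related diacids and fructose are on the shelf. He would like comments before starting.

A quick pass down the ranking could conclude that none of the hits is useful while discarding the two genes that work together. On glutarate, one Ralstonia strain grows very little after losing a hugely enriched repressor, and not at all after losing a weakly enriched one. It grows robustly after losing both. Tomas's plan would never build that strain.

The ranking cannot protect him. Scores measure relative enrichment, so a poor grower can score enormously when most of the pool cannot grow. Mutants also normally carry one insertion each, leaving combinations untested. I would revise the plan as follows.

1. Screen the related diacids and a fructose control alongside the target, since these help identify a partner.
2. List regulators with positive target scores, however far behind the winner they fall. A workable filter is fitness above 1 with a t-score above 4 on at least one test diacid.
3. Grow an in-frame deletion of the top hit beside the wild type, in replicate, with the target as sole carbon source.
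4. If it grows poorly, choose a listed regulator that is strongly enriched on a related diacid but not fructose. Look for support from neighboring catabolic genes or the targets of its homologs.
5. Delete this partner both alone and in the first mutant. Build the double even if the partner deletion alone gives no growth.
6. Compare all four strains for lag, rate and final density. Include the related diacids, because pool scores can miss costs. The top glutarate deletion, for instance, worsens growth on adipate despite a neutral score there, while the double grows well.
7. If the double also fails on the target, retest clones isolated from the enriched pool.

The need for two deletions is established for just one pair in one strain, so Tomas's own curves must decide. He should keep the single if it grows well enough on the substrates he needs, and otherwise test the double before giving up either gene.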